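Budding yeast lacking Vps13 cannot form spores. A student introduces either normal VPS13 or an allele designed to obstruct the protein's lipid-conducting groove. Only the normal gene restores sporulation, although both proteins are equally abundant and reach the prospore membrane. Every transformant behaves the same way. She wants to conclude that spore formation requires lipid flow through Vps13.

1. What is the usual inference, and where does it fail?

Failed rescue is attributed to lost transfer. However, a correctly targeted mutant might also fail to tether a second membrane, as thin in vitro evidence suggests for the related ATG2A.

2. What should she measure?

She should compare liposome capture by bead-bound membranes over a dilution series of each purified protein, including none. Bulk transfer cannot decide, because poor tethering lowers it too.

3. When is her conclusion supported?

It is supported when tethering persists but transfer is lost. With tethering weakened or unmeasured, both explanations survive, however many transformants agree.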